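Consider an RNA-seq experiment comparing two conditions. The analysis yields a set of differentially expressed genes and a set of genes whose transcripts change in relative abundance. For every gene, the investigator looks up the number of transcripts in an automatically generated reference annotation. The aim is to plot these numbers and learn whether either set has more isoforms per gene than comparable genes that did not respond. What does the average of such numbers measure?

Let T be the number of transcripts a pipeline would list for a gene without restriction. If it keeps at most C, the recorded number is X = min(T, C). Below C, X equals T. At C, we know only that T ≥ C.

The loss T − X is therefore zero except at the ceiling. If a fraction p of a set lies there, losing e transcripts on average, then

mean(T) − mean(X) = p × e.

For sets A and B, the recorded difference equals the unrestricted difference minus (pA × eA − pB × eB). The richer set generally loses more, so simple averaging tends to shrink the contrast. Since the file reveals p but never e, we cannot add the loss back. The procedure follows from this.

1. Taking a minimum collapses the tail onto C. Tabulate distinct transcripts per gene in the unfiltered annotation and look for an abrupt end, especially with a pile-up. Check those genes against independent annotations or long reads where possible. A smooth tail ending in isolated high counts calls for no exclusion.

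2. Because X = C stands for a range, end the histogram with a bin marked "C or more", and report p for each set.

3. Because only smaller values are unambiguous, calculate means after dropping ceiling genes from all sets, background included. This estimates mean(T given T < C), which is lower again and is not known to reduce bias. Retain those genes when analysing expression.

4. Selection also shapes T, since differential usage requires T ≥ 2. Draw each background from genes passing the corresponding filters.

5. Ceiling genes outrank all others, although their order among themselves is unknown. Run a permutation Wilcoxon test within expression strata with them tied at the top, then without them. Report any disagreement as dependence on uncertain counts.

Even T describes an annotation, so none of this establishes a gene's real output.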